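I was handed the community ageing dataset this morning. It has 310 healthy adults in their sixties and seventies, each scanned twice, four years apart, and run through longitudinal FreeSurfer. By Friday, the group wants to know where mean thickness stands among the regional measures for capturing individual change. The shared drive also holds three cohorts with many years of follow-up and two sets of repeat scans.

My first impulse is to say it wins, because averages are quiet. But people also differ in where they thin, and averaging erases those differences. What survives is shared thinning and shared error, in roughly the original ratio. I'll predict mid-table or a bit above.

To check, I need two numbers per measure, both from longitudinal processing. S is the variance of percent-per-year slopes in similar adults with four or more scans over more than four years, after removing nonlinear age, sex and scanner effects. E is half the variance of percentage differences between repeats. I must read the dates, since I want pairs days or weeks apart, and pairs from one sitting can hide error.

Our visits each lie two years from their midpoint, so the squared deviations sum to 8. Assuming linear change and independent errors, I'll rank on S/(S + E/8).

One dataset's ordering could easily mislead me. If both repeat sets qualify, I'll run all six source pairings and bring the spread of ranks and reliabilities on Friday.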